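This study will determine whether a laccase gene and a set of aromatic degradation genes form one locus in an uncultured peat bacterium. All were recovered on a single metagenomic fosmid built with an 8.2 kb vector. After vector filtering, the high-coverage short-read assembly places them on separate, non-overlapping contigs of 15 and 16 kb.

Construct verification will precede locus analysis, because filtered short-read assemblies can conceal two independent inserts separated by duplicate backbones. Such a circle would measure 47.4 kb and be packageable, so the ordinary insert total cannot exclude it.

A restreaked isolate will undergo long-read assembly with vector retained. We will require reads spanning each backbone and its unique flanks, together with a matching restriction pattern. Only a vector-free connection between the contigs will support one locus. Otherwise, each will receive its own annotation and taxonomy, with no claim of linkage.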